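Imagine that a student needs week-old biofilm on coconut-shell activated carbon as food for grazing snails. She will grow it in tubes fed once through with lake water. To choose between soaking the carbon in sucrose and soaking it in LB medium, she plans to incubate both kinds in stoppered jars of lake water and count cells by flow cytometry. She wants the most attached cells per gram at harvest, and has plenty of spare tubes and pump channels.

Question 1. If LB wins in the jars, should she use it in the tubes?

Not on that basis. Mineral shortage can restrict growth on sucrose in closed vessels. With coal-based carbon and groundwater, LB wins in flasks, while sucrose gives about five times more biofilm in once-through columns, at a temporary peak near day eight. Whether her carbon and lake water do likewise is unknown.

Question 2. What should she run instead?

She should run replicate tubes at her intended flow with unloaded carbon, LB, sucrose, and sucrose plus trace nitrogen and phosphorus. On days four and eight, she should sonicate 1 g of wet carbon in 10 mL of water for 30 seconds, stain with SYBR Green I, and count cells per dry gram by flow cytometry. She should count effluent cells too.

Question 3. How does she decide?

She compares attached counts near harvest time. If sucrose leads without help, she uses it alone. If it leads only with nutrients, she supplements it. If both sucrose treatments trail LB, she uses LB.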